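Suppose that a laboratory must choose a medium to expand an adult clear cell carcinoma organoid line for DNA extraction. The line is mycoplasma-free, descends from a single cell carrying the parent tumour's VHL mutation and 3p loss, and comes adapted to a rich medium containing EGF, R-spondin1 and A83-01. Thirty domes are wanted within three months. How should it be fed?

An incoming culture usually raises fears of mycoplasma, but this one is free of it. Prolonged expansion also invites the question of whether the medium will favour an unwanted cell type. In fresh renal tumour digests it can, because normal epithelium benefits from R-spondin1 and A83-01 while the cancer generally needs EGF and can forgo both. There, one keeps EGF, omits the pair, and verifies the choice by withdrawing factors from tumour and normal cultures together.

Such a takeover requires some normal cells to be present. Every cell in this line descends from one tumour cell, so there is no normal epithelium for the supplements to encourage, and nothing for a selective recipe to remove.

The laboratory should follow ordinary practice and use the medium to which the line is adapted, with all three factors. It can split at the line's customary ratio and harvest on reaching thirty domes.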